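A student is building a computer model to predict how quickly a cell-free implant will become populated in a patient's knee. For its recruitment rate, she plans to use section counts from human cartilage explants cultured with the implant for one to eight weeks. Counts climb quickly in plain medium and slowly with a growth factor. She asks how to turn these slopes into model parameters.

Such counts appear to arise largely when cultured cartilage loses its articular surface, freeing chondrocytes that spread onto the implant.

Question 1: Why could her slopes mislead the model?

Answer: They mix attraction with tissue breakdown. If the factor preserves matrix and so limits escape, the model could wrongly predict that it hinders healing.

Question 2: What must she measure before fitting anything?

Answer: She needs a blinded erosion score from every counted section, referenced to fresh tissue: 0 means smooth, 1 means lamina splendens loss, 2 means moderate superficial erosion, and 3 means complete surface loss. Taking each explant once, she should compare treatments overall and at similar erosion and duration. More cells without more erosion better support recruitment, though proliferation remains possible. Barely overlapping scores leave attraction undetermined.

Question 3: How far can she trust the outcome?

Answer: The evidence is associative and laboratories disagree, so she should check the erosion relationship across several donors. Even then, knees have other cell sources, and her slopes cannot be assumed to apply to patients.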